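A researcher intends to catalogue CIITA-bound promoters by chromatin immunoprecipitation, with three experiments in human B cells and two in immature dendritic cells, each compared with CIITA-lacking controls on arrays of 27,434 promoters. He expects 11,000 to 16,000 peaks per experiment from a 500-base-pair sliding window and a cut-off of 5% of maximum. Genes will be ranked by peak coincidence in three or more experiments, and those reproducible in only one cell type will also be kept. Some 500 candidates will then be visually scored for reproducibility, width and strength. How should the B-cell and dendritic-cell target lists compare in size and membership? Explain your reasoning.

The 11,000 to 16,000 peaks per experiment show how permissive the first cut-off is, and most will be noise. Could reducing them to 500 visually scored candidates discard many real targets? That would require most true sites to be weak or irreproducible. CIITA, however, is recruited by a specific complex of RFX, CREB and NF-Y on the uncommon S-X-Y promoter module, and such sites should give strong, recurring peaks. A few marginal sites may be lost, but 500 places leave ample room, and keeping candidates reproducible in just one cell type preserves real differences.

Both B cells and immature dendritic cells express CIITA and the factors that recruit it. The lists should therefore be short, similar in size and largely overlapping, with roughly a few dozen convincing promoters each. Their shared core should comprise HLA-DR, HLA-DP, HLA-DQ, HLA-DM and invariant chain, with a small number of other genes. A few targets may appear in only one list, and the dendritic-cell calls will be somewhat less certain because they rest on two experiments.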